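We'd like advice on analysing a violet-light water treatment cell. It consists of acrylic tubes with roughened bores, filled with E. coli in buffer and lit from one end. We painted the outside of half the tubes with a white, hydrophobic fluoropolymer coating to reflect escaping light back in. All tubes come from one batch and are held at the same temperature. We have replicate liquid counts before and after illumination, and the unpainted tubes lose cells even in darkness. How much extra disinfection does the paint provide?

Use the illuminated unpainted tubes as your baseline and take the ordinary difference.

1. Convert each tube's counts to a log reduction, log10(initial/final).
2. Average the illuminated painted tubes and the illuminated unpainted tubes separately, using the same exposure time.
3. Subtract the unpainted mean from the painted mean. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of tubes.

An uncoated baseline can mislead when a fluorinated coating covers the wetted polymer. It may suppress most of the adhesion seen on the bare material, and subtracting that vanished loss then understates killing. Each surface needs its own dark baseline in that situation.

Here the paint is on the outside, and every suspension meets an identical bare bore. The dark loss, probably adhesion, belongs to both groups and cancels as long as it acts independently of light damage. You need no additional correction for it. Report the difference as the extra log reduction due to the reflector at that exposure.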